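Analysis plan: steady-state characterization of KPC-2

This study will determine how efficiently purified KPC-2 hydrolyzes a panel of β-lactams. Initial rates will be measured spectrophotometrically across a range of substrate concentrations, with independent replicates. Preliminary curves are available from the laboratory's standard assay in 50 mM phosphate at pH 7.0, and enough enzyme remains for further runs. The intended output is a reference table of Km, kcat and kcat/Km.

Fitting the preliminary curves as they stand would overstate Km and understate kcat/Km severalfold. Phosphate competes with substrate for KPC-2, with a Ki of about 7 mM, and residual plots cannot expose this because the curves stay hyperbolic.

Reference values will therefore come from 10 mM HEPES, 150 mM NaCl and 0.1 mg/mL BSA at pH 7.0, with residual phosphate under 0.5 mM.

To assess interference, we will collect replicated curves at several concentrations of each buffer between 10 and 100 mM, at one pH. Because salt alters rates, NaCl will hold ionic strength constant, calculated as I = ½Σcz² from each ion's concentration and charge, including counterions.

Each series will be fitted globally to v = Vmax[S]/(Km(1 + [B]/Ki) + [S]), where [B] is buffer concentration. An extra-sum-of-squares F-test will compare this model with mixed inhibition. We will also inspect individual fits for increasing Km at stable kcat, and confirm that the working concentration lies well below Ki.

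The size of the bias is best established for cephalothin, so we will not apply one correction factor across the panel.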